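A cancer biologist would naturally assume that soft agar containing full serum lets a competent cell line form colonies. However, several preceding days in low serum can nearly abolish that growth, for unknown reasons. A drug given during those days may then seem to confer an ability that the line already had.

A behavioural scientist might similarly expect a standard training session to erase small differences in housing. Yet mice isolated from a day before watching others undergo fear conditioning later freeze less themselves. This too is unexplained. Both tests inherit something from the period before they start.

**Worked case**

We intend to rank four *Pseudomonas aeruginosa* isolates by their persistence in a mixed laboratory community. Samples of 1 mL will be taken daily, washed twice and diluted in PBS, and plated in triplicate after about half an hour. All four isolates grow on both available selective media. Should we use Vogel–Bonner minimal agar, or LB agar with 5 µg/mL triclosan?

Knowing that an organism grows on a medium says little about whether it will do so straight after deprivation, whose effects can linger. The washes occupy the place of the low serum or solitary cage, and plating is the later trial. Isolates that suffer most from the wait would appear to persist least, scrambling the ranking.

Choose the minimal agar. After about 30 minutes in PBS, *P. aeruginosa* remains viable but can form far fewer colonies on LB-triclosan. The loss differs among strains and apparently with plating density, and its mechanism is unknown. Whereas the mice need different housing, these cells can keep their history, because triclosan-free Vogel–Bonner agar recovers PBS-exposed cultures as well as plain LB does. Plate several tenfold dilutions, and include the community without any added isolate to confirm that its other members are suppressed.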